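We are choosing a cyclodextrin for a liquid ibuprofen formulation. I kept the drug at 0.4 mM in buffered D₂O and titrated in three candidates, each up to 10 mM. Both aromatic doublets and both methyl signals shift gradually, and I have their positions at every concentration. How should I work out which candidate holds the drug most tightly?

Use all four signals, since the winner could otherwise depend on which peak you picked. Your gradual shifts suggest fast exchange, and Kd may be near the drug concentration P, so fit δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P). Here L is total cyclodextrin and S = P + L + Kd.

Start with each signal alone and examine its curvature. Wild estimates often belong to peaks that hardly move or never level off, and a straight line cannot supply a Kd.

If the large, saturating shifts agree, fit one common Kd per cyclodextrin, letting each signal keep its own δ₀ and Δδmax. This favors the informative curves more than averaging would, and it is supported for cyclodextrin–drug complexes at about 0.1–1 mM Kd. Quote bootstrap intervals and the spread among signals. If those strong curves conflict, check pH and referencing, then list their apparent constants separately.

Choose a candidate on affinity only if it stays ahead when each signal is removed in turn. Before committing, verify the choice by calorimetry.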